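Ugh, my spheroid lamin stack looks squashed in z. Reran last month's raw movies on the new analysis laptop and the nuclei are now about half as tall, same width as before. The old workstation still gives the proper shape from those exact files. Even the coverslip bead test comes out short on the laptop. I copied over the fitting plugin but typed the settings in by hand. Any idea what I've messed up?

My best bet is the calibration z step you typed in. Entering 10 nm for a bead stack taken at 20 nm would halve every height and leave widths alone. That applies if you rebuilt the calibration on the laptop, or if the plugin asks for the step when fitting.

Next is the refractive index correction, or z scaling factor. It is often around 0.6 to 0.8 for an oil objective and aqueous sample, so applying it twice, or only on the laptop, would flatten beads and nuclei alike. After that, check for the wrong calibration file or a wrong z voxel size in the viewer.

To separate these, fit the same bead stack on both machines and compare the exported z values. If they match, it's only the display. If they differ, plot fitted z against stage position. Coverslip beads should give a slope of magnitude near 1 with index correction off. Exactly 0.5 suggests the step size, a slope that recovers with correction off implicates that factor, and a curve suggests the wrong calibration.

The safest fix is to copy the workstation's actual calibration and settings files, match the plugin version, and refit. Your raw movies are fine. Keep that bead stack and its output as a test for future installs.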